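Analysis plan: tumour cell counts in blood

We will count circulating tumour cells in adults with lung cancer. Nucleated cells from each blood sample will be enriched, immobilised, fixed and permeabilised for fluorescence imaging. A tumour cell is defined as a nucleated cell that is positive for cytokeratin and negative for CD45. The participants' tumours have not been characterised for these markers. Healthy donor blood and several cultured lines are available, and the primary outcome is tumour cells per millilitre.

Staining will be indirect, because pooled, directly conjugated antibodies can miss about nine in ten cytokeratin-poor cells. Covering many isoforms does not ensure brightness, whereas several secondaries binding each primary amplify the signal.

We will apply unlabelled mouse IgG1 cytokeratin antibodies (CK3-6H5, AE1 and AE3), wash, and add Alexa Fluor 488 anti-mouse IgG1, DAPI and CD45-PE clone 5B1. This clone is IgG2a, so the secondary will not bind it and turn leukocytes green. Thresholds will be set with our dimmest line and unspiked blood. Counts will be reported alongside that line's recovery, since some cells will still be missed.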